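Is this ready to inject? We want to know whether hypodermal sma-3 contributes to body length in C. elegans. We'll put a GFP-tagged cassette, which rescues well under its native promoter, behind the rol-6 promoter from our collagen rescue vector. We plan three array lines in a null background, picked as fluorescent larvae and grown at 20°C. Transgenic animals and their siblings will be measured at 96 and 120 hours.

Most people would ask whether GFP cripples the protein, but your native-promoter rescue answers that. I am more concerned that the new driver earned its reputation with a different kind of cargo. Success with one protein shows that a promoter meets that protein's needs, and another protein in the same cells may need a different amount or schedule.

Collagen is made in bursts tied to molting, whereas a Smad may be needed between those bursts. That explanation remains untested, but the rol-6 and dpy-7 promoters can both rescue a collagen mutant while leaving sma-3 mutants as short as their siblings. All three of your lines could agree on a negative, and you would dismiss a tissue that does contribute. Injecting more of the rol-6 construct is unlikely to help.

Before you start, put the cassette behind elt-3 and make that your main hypodermal test. Expect a partial gain, perhaps a fifth over siblings, and run native-promoter lines alongside. The preference is provisional, since other labs' results are mixed, so keep rol-6 in the experiment and see how it behaves in your hands.

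Also prepare a pharyngeal mix, with myo-2 and marg-1 each driving sma-3, and inject it with and without the rol-6 construct. A construct that does nothing by itself can add substantial length in that company. Compare the gains over siblings for those two mixes before calling the hypodermis negative.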